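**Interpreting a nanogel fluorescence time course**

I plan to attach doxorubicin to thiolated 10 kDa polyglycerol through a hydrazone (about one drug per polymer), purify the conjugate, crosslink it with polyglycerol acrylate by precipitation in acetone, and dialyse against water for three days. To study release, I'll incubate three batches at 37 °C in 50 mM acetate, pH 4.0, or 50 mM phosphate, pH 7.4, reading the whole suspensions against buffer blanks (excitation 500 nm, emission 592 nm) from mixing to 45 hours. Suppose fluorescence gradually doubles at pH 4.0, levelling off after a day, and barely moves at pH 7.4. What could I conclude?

Although each polymer carries only about one doxorubicin, crosslinking gathers many into each particle, where their fluorescence can be partly quenched. Hydrazones hydrolyse much faster in acid, so drug escaping into the buffer should brighten the suspension at pH 4.0.

Could acid raise the signal without releasing anything? A direct pH effect on doxorubicin, or swelling of such small particles as they protonate, would appear within seconds to minutes, whereas your rise takes a day. Slow breakdown of the network is also a poor explanation, because its ester links should hydrolyse faster at pH 7.4, where little changes. Hydrazone cleavage fits both the timescale and the pH dependence. Since bound and free drug both contribute to the signal, the doubling tracks the progress of release without giving the percentage released.

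You could reasonably conclude that the nanogels release doxorubicin in response to acid, approaching a plateau after about a day at pH 4.0 and 37 °C, with little release at pH 7.4 over 45 hours.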